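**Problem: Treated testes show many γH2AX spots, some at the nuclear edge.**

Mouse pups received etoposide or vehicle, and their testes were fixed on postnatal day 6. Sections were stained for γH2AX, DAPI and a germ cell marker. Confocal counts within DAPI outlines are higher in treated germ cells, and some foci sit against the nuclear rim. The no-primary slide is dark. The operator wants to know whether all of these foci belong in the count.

Day 6 testes contain no spermatids, so none of these cells has an acrosome. Rim signal deserves suspicion in spermatids, where anti-γH2AX may bind the adjoining acrosome without no-primary or sex-body controls revealing it. That possibility is unproven and reports conflict, so in older animals you would check with an acrosome marker and mask only where the signals overlap.

**Action:** Keep your usual scoring for these spermatogonia. Count foci throughout each DAPI outline, including peripheral ones, apply one threshold to both groups, and compare per-pup values. No extra stain or mask is needed.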